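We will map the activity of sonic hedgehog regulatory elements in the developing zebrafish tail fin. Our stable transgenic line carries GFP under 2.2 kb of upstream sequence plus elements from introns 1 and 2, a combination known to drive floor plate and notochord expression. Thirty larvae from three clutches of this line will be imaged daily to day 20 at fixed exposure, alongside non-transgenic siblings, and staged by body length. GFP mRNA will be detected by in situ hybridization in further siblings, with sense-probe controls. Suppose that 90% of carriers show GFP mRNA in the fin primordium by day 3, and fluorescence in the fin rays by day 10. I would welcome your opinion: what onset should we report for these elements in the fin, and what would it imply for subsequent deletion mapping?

The two observations measure different things. Hybridization detects transcript in the primordium, whereas ray fluorescence requires both accumulated GFP and the formation of rays. The week between them is therefore not a measure of enhancer delay, and GFP can also persist after transcription stops.

Handling could distort either reading. Repeated anaesthesia and mounting can slow growth or injure the fin, and injury can induce hedgehog expression during regeneration. However, length staging accounts for modest delays, and the hybridized siblings escape daily imaging. Fixative, protease and probe can damage thin fin tissue or leave edge staining, but sense controls should reveal most such background, just as non-transgenic siblings reveal autofluorescence. These effects are unlikely to create a consistent, localized signal in 90% of carriers.

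The less obvious active ingredient is the genomic DNA flanking the transgene. A nearby fin enhancer could drive the reporter promoter while leaving floor plate and notochord expression entirely normal. All three clutches inherit the same insertion, so they would reproduce this effect faithfully, and every planned control would pass. Position effects are common enough in zebrafish to matter when a new domain rests on one line. Ray expression is reassuring because endogenous shha is expressed there, but it does not authenticate the earlier primordium signal.

The report should state that this line shows fin primordium GFP mRNA by day 3 and ray fluorescence by day 10, with body lengths. Day 3 is an upper bound unless earlier samples are negative, and it cannot yet be assigned to the sonic hedgehog elements. That requires the same pattern in two or three independent insertions, ideally alongside endogenous shha hybridization. Deletion mapping should wait for this test and then use several lines per construct or a common landing site. Otherwise, loss of fin signal at a new insertion could be mistaken for deletion of a fin enhancer.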